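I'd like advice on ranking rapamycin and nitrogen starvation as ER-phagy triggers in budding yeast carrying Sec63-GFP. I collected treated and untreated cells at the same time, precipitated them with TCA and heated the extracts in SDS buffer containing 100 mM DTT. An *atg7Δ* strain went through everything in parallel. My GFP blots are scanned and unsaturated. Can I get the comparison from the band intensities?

Your DTT went in with the sample buffer, after the cells were dead. Given to living yeast, it can suppress vacuolar proteolysis and make ER-phagy look weaker on a blot, but it cannot undo cleavage that happened before harvest.

Go ahead with the band intensities. For each lane, calculate free GFP / (free GFP + full-length Sec63-GFP), then subtract the untreated value. Confirm that the increase depends on Atg7, and compare the treatments across independent cultures. The larger increase identifies the stronger trigger at your chosen dose and time.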